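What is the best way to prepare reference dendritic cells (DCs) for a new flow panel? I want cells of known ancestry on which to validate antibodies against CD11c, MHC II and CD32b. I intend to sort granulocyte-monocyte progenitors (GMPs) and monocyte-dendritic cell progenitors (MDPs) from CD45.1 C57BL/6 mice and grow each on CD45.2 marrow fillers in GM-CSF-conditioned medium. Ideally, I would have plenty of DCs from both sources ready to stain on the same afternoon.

Most people would start both cultures together and stain after a week, perhaps adding a couple of days if one looked sparse. That works for MDPs, whose DCs peak within the first week. GMP-derived DCs peak after the second week in this medium, so that tube would be short of events even though nothing was wrong with the sort.

Stagger the cultures instead. Start the GMPs 21 days before staining and the MDPs seven days before. Seed 500 progenitors and 50,000 fillers per well of a 48-well plate, in DMEM-based medium with 7% fetal bovine serum and 3% GM-CSF-conditioned medium. Refresh half every three to four days.

The old GMP-derived DCs will be mostly CD32b-positive and the young MDP-derived DCs mostly negative, which is handy for testing that antibody. This does not make CD32b an ancestry marker, because MDP progeny appear to be positive too by day 21. For any comparison of lineages, start extra MDP wells alongside the GMPs. Gate on CD45.1 to establish origin, and set the GMP sort three weeks ahead of your staining date.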